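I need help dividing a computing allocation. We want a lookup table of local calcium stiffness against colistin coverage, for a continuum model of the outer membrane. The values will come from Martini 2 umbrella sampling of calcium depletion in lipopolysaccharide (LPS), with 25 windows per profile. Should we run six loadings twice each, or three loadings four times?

Either design assumes that every table entry describes the same kind of material. Where the imposed change can trigger a transition, and the variable being scanned moves that transition, the entries may straddle it. Replicates won't warn you, since they can all cross together.

Your imposed change is calcium depletion, which in Martini 2 can freeze the surrounding sugars, ions and water. Colistin shifts the onset toward milder depletion. The table could thus say, with small error bars, that coverage makes calcium harder to move, and your continuum model would inherit a trend that may have the wrong sign.

Spend the first portion on single runs at zero, middle and highest loading, plus an unbiased peptide-free reference. In every window, use the final microsecond to make separate averaged density maps of calcium, LPS core and headgroup water, and to measure phosphate root mean square fluctuations. Treat sharpened maps with reduced fluctuations as freezing. Buy replicates and extra loadings only if there is a shared mobile range to fit, and screen those too. Reserve time for an atomistic check of the direction, with and without colistin.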